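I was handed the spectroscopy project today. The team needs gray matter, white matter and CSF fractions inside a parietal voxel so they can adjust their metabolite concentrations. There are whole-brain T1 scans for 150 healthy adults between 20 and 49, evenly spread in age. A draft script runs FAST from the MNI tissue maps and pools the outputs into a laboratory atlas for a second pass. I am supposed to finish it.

My fractions can only be as good as the segmentation. MNI initialization alone can produce excess white matter, and pooling won't cancel an error that everyone shares. The second pass would just be fed some of it again. So my essential edit is to remove all priors from the first pass.

I'll segment the corrected, extracted brains in native space and look for repeated mislabeling. Then I'll make one template per decade, beginning rigidly and refining nonlinearly until it stops changing. Warping the partial volume maps there and averaging each tissue gives me age-matched priors.

Those go back to each participant through `-A` and `-a`. I need `-P` too, or they will drop out after initialization. Only then will I average the tissue fractions within the spectroscopy voxel.

I can't assume that better gray matter labeling overall improves this particular region. I'll request manual labels on some held-out scans and check overlap and signed volume differences, alongside prior-free and MNI-seeded runs. Without labels, I can report only how sensitive the fractions are to the priors.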